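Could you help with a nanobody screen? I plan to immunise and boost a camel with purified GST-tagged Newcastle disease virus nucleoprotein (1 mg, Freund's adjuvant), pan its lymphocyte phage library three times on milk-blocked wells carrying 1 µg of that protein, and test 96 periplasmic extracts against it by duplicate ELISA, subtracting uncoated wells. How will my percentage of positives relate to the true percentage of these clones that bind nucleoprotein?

Let's follow what the camel and the phage actually see. We inject a fusion of nucleoprotein, roughly 53 kDa, and GST, roughly 26 kDa. About a third of our antigen is therefore a folded, foreign, strongly immunogenic protein that we aren't interested in, and the camel will respond to both parts. We then pan on the same fusion, so GST binders are enriched alongside nucleoprotein binders. Finally, we screen on it again, and both kinds score positive. Subtracting uncoated wells cannot separate them, because those wells contain no GST.

How large could that effect be? For us to ignore it, GST binders would have to be only a few percent of the positives. Yet nothing selects against them, and three rounds of panning can let a few tight-binding, well-displayed families take over. We should expect a substantial share, possibly a majority. As an illustration, if 80 of 96 extracts are positive and half of those recognise GST, we report 83% when the real figure is about 42%.

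Could errors in the other direction compensate? We might miss some real binders that express poorly in the periplasm. However, nanobodies generally express well, and panning favours those that do, so that loss is probably smaller.

So your percentage will most likely overestimate the percentage that bind nucleoprotein, by an amount this screen cannot reveal. We can fix that by testing all 96 extracts in parallel on GST alone and, ideally, on nucleoprotein with GST removed or replaced by a different tag. We then count clones that bind nucleoprotein and fail to bind GST. To recover more useful clones in the first place, we can deplete the library on GST and include excess soluble GST in each round, or simply pan on GST-free nucleoprotein.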